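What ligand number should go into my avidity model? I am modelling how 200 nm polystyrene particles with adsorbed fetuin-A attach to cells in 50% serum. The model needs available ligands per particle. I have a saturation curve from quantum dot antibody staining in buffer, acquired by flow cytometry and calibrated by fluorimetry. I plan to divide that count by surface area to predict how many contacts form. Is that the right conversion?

Your density could come out ten to twenty times too high, predicting multivalent attachment where few ligands are reachable. In 50% serum, fluorescence tends to fall to 5–20% of its buffer value and calibrated counts to 5–10%, even without free target. Loosely bound proteins probably mask the sites.

Get a serum count before modelling. Start around 10¹¹ particles/mL, deliberately putting many in each event, since individuals scatter too weakly. Set thresholds with probe-only medium and use identical particle concentrations and settings throughout. Titrate in buffer and 50% fetuin-depleted serum for an hour at 37 °C with mixing. Acquire without washing, subtract background, fit Hill curves, and convert the serum plateau using a calibration made at those settings.

Add two tubes. One gets serum, a wash, then staining in buffer, which tests ligand retention. The other gets staining, a wash, then serum, which tests detection. Buffer-level readings in both implicate blocked binding, once you have ruled out leftover free fetuin.

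Don't just apply my percentages, which derive from few targets. Your count will also be a rough average of antibody access, so verify receptor binding separately.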